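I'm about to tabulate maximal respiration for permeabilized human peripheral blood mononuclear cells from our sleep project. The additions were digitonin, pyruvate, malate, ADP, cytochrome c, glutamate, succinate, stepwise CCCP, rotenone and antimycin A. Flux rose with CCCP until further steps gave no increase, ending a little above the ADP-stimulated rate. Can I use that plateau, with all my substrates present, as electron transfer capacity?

Yes, you can. The rate with every substrate present becomes doubtful in these cells when 0.5 mM octanoylcarnitine is added during uncoupled respiration, because limited evidence indicates that it can reduce flux. Your additions contain no acylcarnitine, so the ordinary reading applies.

Select a stable stretch at the highest CCCP-stimulated rate, before rotenone. Subtract the oxygen consumption left after antimycin A, and normalize to the number of cells in the chamber. Use the same selection rule for every participant. Report the result as electron transfer capacity with NADH-linked substrates plus succinate, so that readers know which pathways were supplied.

All your substrates went in before CCCP, which means that you found the uncoupler optimum for the very mixture you are reporting. The small rise over the ADP-stimulated rate is also unsurprising, as mononuclear cells often have little excess capacity. You can express it as (E − P)/E, where E is the corrected uncoupled rate and P is the corrected coupled rate after succinate. Go ahead and build the table from these runs.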